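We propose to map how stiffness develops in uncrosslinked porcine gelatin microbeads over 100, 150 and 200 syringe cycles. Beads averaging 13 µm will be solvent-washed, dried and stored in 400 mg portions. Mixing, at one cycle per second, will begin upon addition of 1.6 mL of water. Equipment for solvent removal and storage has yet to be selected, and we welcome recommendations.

Your clock starts while the material is still dry, so the curve will include the time it takes to wet. In any rate measurement of this kind, an upstream choice that affects rehydration can shift the whole result.

Here that choice is solvent removal. High vacuum, even at 25 °C, slows the beads' hydration and stiffening, probably because early cycles pass before they can bond. You would overstate the cycles needed for a given modulus.

Please specify thin-layer air drying for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, followed by sealing without evacuation. Require both stable mass and uptake of a 20 µL water droplet in about one second. State also that any vacuum-dried portions will soak for an hour before mixing.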